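After an hour in strong sulfuric acid, some coarse cellulose powders remain partly undissolved, probably because acid seeps slowly into their compact grains. Sugar analysis then finds too little glucose. Milling the powder and allowing four hours improves recovery.

Similarly, a reagent aimed at a cysteine on the inner face of a membrane transporter may block binding only partly, even in large excess. With enough detergent to open the membrane, inhibition becomes complete. In each case, a small response can reflect how little reagent arrived.

**Apply the idea**

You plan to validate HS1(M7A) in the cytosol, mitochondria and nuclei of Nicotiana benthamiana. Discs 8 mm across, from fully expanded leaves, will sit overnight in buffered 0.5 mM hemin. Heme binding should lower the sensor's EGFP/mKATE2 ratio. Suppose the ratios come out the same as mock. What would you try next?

This test also sends a reagent across a barrier, so a shortfall in entry could pass for a property of the target.

| Part | Cellulose | Transporter | Leaf |
|---|---|---|---|
| Agent | Acid | Cysteine reagent | Hemin |
| Obstacle | Probably packing | Membrane | Probably leaf and cell surfaces |
| False conclusion | Less glucose | Modified protein still works | Sensor faulty or saturated |

Hemin without surfactant can give no response in any compartment, probably because discs absorb it poorly. Even 2 mM may fail. Unlike the first two cases, this one has no tested way of opening the barrier, so turn to the plant's own pathway.

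- Raise heme with 0, 0.5, 1 and 2 mM 5-aminolevulinic acid (ALA) in 20 mM Tris, pH 7.4, for 24 hours in darkness.
- Lower it with 0, 125, 250 and 500 µM gabaculine for 24 hours.
- Repeat hemin beside ALA, because not every laboratory sees it fail. A response only to ALA suggests poor delivery.
- Look for falling ratios with ALA and rising ratios with gabaculine in cytosol and mitochondria. Leave out nuclei, which hardly respond to either.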